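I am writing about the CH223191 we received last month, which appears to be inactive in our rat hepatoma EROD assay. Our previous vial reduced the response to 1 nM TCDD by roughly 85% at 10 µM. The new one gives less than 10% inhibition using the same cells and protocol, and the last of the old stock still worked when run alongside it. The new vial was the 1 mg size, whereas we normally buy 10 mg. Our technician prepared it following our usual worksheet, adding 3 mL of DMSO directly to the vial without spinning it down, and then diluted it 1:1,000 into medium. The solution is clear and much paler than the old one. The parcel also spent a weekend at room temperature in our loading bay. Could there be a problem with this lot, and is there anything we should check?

The lot is probably fine, but your stock appears to be ten times too dilute. At a molecular weight of about 333, 3 mL of DMSO gives 10 mM with 10 mg but only 1 mM with 1 mg. Your cells therefore received at most 1 µM, which also fits the paler solution. Powder lost from the cap of the unspun vial could have lowered this further. A weekend at room temperature is very unlikely to harm the dry solid.

I would check it as follows.

1. Confirm the vial size and added volume with your technician, and provisionally relabel the stock as 1 mM.
2. Compare the UV-visible absorbance of both stocks, diluted equally in DMSO. A tenfold difference confirms the explanation, and a larger one suggests lost powder too.
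3. Test both against 1 nM TCDD at corrected concentrations of 0.1, 0.3, 1 and 3 µM, with DMSO matched at 0.3%. Overlapping curves clear the lot.

Reaching 10 µM with this stock means 1% DMSO, which can affect EROD, so I would order another vial for routine work. Spin it down, add 300 µL per mg, and freeze aliquots. Adding vial mass to the worksheet will prevent a repeat.

If the new material remains weaker at matched concentrations, send the supplier both curves and the lot number and request a replacement.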